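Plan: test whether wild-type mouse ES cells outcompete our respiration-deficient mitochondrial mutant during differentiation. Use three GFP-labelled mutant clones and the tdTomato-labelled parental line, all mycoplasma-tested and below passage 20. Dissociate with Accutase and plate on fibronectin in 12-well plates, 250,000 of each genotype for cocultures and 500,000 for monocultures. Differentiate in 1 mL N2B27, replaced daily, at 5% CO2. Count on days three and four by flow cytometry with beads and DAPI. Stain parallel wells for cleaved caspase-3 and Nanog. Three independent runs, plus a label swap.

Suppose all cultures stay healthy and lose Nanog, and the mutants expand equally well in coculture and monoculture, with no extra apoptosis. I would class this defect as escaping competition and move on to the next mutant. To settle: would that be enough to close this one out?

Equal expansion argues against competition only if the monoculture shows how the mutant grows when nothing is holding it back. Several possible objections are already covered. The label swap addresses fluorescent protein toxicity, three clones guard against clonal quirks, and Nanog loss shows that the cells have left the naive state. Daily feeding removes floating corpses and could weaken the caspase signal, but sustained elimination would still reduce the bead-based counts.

What remains untested is whether elimination can operate at roughly 130,000 cells per square centimetre. General principles do not settle that, but a small amount of experimental data from differentiating ES cells indicates that it is strongest in sparse cultures with proline available. It can fade in crowded wells, probably because proline depletion keeps the losers' protective stress response active. This does not carry over to mechanical competition, where crowding promotes elimination, and labs report mixed results, so it needs checking in these clones.

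The mutant should stay open. Repeat near 20,000 cells per square centimetre, using 40,000 of each genotype or 80,000 alone, with the dense condition alongside. Escape becomes a reasonable reading only if expansion also matches in healthy sparse cultures on days three and four.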